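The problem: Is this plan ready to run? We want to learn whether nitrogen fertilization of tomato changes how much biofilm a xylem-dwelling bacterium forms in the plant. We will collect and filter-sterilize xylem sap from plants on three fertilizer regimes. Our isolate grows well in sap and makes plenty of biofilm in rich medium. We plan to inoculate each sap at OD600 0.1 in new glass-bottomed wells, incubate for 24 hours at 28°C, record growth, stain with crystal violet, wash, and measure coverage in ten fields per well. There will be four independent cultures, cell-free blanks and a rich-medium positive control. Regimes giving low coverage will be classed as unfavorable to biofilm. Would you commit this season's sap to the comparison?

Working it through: What would low coverage in one of these wells mean? It could reflect poor growth, but the isolate grows well in sap and growth is being recorded. Stained sap deposits could distort the reading, but the blanks handle that. Failed staining would show in the positive control. None of these stops me.

That leaves the assay itself. Static crystal violet assays work for bacteria that grip an artificial surface, in the chosen medium, firmly enough to survive washing. I have evidence of biofilm only in rich medium, which supplies ample material for matrix and can coat glass with organic molecules that alter attachment. Sap is dilute, and these wells are new, bare glass. In the plant, the bacterium attaches to cellulose, pectin and lignified walls, while flow continually renews its nutrients. The plan keeps the plant's fluid but removes both the surface and the supply.

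So cells could grow happily in every sap, form abundant biofilm in vessels, and still wash off this glass. The rich-medium control would look excellent, because it never tests attachment in sap. I would then classify all three regimes as unfavorable, or rank small differences near the detection floor.

Could the ranking survive because all the wells share the same handicap? Only if there is measurable attachment and the regimes affect it as they would on a vessel wall. Fertilization can change sap pH and ionic composition, which influence adhesion to charged glass, so I cannot count on that. More fields and cultures would not repair it. I am unsure whether this isolate will fail on glass, but fairly confident that low coverage there could not support the proposed conclusion.

I would not commit the season's sap yet. I would freeze most of it and use a small pooled portion to compare the planned wells with cellulose-coated channels under slow flow. The three regimes would then go into the format that gives clear, repeatable biofilm in sap, and I would call a regime unfavorable only after stem sections from inoculated plants agreed.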